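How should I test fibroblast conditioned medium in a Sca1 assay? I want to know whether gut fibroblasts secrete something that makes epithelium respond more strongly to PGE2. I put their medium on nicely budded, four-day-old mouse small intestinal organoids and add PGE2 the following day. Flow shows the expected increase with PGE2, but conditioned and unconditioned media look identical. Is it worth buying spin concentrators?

Move the conditioned medium to Day 1 after plating before you concentrate anything. Fresh fragments turn on YAP, the driver of the revival state, for roughly 72 hours. A secreted factor that only prolongs that signal could find almost nothing to work on by Day 4. PGE2 can induce Sca1 regardless, so its success does not validate your negative.

Give conditioned or matched unconditioned medium on Day 1. Replace it on Day 2, with or without a nonsaturating dose of PGE2 (try 500 nM), and read Sca1 among live cells on Day 3. For each independent preparation, subtract the PGE2-induced rise in unconditioned medium from the rise in conditioned medium. A repeatably positive difference indicates enhancement. Include 500 µM melatonin wells to check that you can detect it.

This timing behavior is known for melatonin, and your medium may act differently. Check by staining untreated organoids for nuclear YAP each day through Day 4 and comparing equal exposures begun early and late. Fibroblasts can also make PGE2, so measure how much your medium already contains.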